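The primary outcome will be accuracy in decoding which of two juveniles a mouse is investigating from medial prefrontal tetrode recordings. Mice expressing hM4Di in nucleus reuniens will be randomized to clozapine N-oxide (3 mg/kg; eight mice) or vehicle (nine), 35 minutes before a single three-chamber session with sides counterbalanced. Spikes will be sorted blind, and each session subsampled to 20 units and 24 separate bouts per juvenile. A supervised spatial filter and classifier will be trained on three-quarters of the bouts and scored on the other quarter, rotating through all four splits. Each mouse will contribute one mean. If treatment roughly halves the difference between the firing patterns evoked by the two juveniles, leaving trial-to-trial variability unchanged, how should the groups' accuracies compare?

Accuracy should be lower with clozapine N-oxide, because halving the separation at constant noise halves discriminability. As a rough guide, 85% in vehicle mice would become 70%, against a chance level of 50%.

A supervised filter can fit noise, which could distort the comparison if it saw the test bouts or one group supplied more data. Here, both filter and classifier are fitted only to training bouts, and unit and bout counts are matched. Fitted noise therefore earns no systematic credit on held-out bouts.

The straightforward reading holds: lower mean accuracy across treated mice will indicate less decodable information about which juvenile is being investigated.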